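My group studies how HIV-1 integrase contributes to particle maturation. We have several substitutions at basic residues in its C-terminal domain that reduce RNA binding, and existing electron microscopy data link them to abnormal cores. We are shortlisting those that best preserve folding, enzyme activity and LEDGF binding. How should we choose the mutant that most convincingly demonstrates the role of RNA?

Make preserved INI1/SMARCB1 binding your deciding criterion. INI1 and viral RNA depend on the same C-terminal residues, so a mutant can pass your present filters while losing both. The familiar K264A/K266A and R269A/K273A pairs weaken the two interactions to a similar degree.

Screen each GST-tagged domain by Alpha against biotinylated TAR and, in parallel, His-SUMO-INI1 spanning residues 183–304. Work below saturation in roughly 100 mM NaCl, because high salt preferentially weakens RNA binding. Subtract background and divide by the background-subtracted wild-type signal. Include W235F as a positive control for both partners and W235E as a negative control.

Plot retained INI1 binding against retained RNA binding. You want a mutant with low RNA binding whose INI1 value sits near wild type and W235F, given replicate variation. Verify any candidate with full-length protein by co-immunoprecipitation.

Be prepared to find none, as no tested substitution has separated these functions. Mutants that lose both still show that this surface matters for core formation, but assigning their phenotype to RNA will take independent evidence.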